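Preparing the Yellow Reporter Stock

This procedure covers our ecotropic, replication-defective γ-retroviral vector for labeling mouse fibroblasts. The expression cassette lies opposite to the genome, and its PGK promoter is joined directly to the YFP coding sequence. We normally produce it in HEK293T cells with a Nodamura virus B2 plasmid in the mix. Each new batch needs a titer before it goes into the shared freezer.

1. Check the map before mixing DNA. B2 can become a liability when an intron with an antisense polyadenylation signal already prevents double-stranded RNA. Here the promoter runs straight into YFP, so there is no such insert and our normal recipe applies.

2. Include B2 with the transfer, packaging and envelope plasmids. The full reporter transcript can pair with the vector genome, and suppressing the response recovers part of the lost yield.

3. Look for yellow fluorescence in the producers. Nothing terminates the reporter transcript early, so a dark plate is a reason to check the transfection.

4. Harvest as usual and apply serial dilutions to a known number of fibroblasts. Score only wells with less than 20% positive cells, because multiple entries into one cell cause undercounting at higher doses.

5. Multiply the fluorescent fraction by the cells seeded, then divide by the milliliters of supernatant added. This gives transducing units per mL.

6. Label and freeze the stock, noting that B2 was used so that later batches can be compared fairly.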